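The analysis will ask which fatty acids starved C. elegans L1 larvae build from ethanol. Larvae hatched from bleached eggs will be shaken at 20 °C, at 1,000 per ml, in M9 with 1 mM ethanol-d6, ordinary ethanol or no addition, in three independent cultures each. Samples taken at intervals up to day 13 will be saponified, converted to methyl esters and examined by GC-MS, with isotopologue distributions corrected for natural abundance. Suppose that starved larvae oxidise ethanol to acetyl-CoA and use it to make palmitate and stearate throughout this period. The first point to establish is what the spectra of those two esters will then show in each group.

Ethanol-d6 brings an isotope effect along with its label, so it could be oxidised more slowly or support survival less well. However, 1 mM is far below toxic levels, and complete oxidation would add negligible deuterium to the water. Even severalfold slower use would weaken labelling without erasing it, and your ordinary-ethanol cultures will reveal any survival difference.

The label also has to survive synthesis and workup. Acetyl-CoA retains up to three deuteriums, which can persist in the chain's terminal methyl group. Each extending unit keeps at most about one after carboxylation and dehydration, with further losses through exchange. Hot alkali can exchange hydrogens beside the carboxyl group, but leaves the rest of the chain labelled.

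Plasticware and solvents can contribute unlabelled palmitate and stearate, which matters with such small larvae. That lowers apparent enrichment but cannot create heavy ions, and a process blank will measure it.

You should therefore see clear labelling only with ethanol-d6. The ordinary-ethanol and no-addition groups will show molecular ions at m/z 270 for methyl palmitate and 298 for methyl stearate, with natural isotope peaks that disappear on correction. The d6 group will retain those ions and gain a spread of heavier ones, at odd and even increments, potentially reaching roughly M+10 or M+11 but mostly lower. The labelled fraction should rise with time and may plateau, while stearate made by elongating old palmitate will add mainly M+1. Integrate each whole peak, because deuterated esters elute slightly earlier.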